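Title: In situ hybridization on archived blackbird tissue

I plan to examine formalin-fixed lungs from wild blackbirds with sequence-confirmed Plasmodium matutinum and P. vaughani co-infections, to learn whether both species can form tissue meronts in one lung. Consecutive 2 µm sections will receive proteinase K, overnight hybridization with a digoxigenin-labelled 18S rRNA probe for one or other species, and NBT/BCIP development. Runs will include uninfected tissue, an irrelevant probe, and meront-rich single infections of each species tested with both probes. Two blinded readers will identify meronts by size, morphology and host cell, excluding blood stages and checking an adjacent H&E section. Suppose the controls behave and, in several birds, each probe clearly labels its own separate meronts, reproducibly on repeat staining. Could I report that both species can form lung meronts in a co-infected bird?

The claim depends on each probe distinguishing its species and on the labelled structures really being tissue meronts, so I will start with cross-hybridization. Related Plasmodium species have similar 18S sequences, and a meront packed with ribosomes could make weak binding look convincing. However, the single-infection controls challenge each probe with abundant meronts of the other species, which is the relevant stage and target load.

Could those controls behave differently from the archived lungs? Fixation, decomposition and storage vary between birds and affect RNA preservation and probe access. That could hide meronts or distort their relative numbers, but it would hardly create two separately labelled populations within one block. If only one species formed meronts and both probes detected it, I would expect overlapping labelling, or one probe marking a subset of the other's targets. Meronts are generally large enough to span consecutive 2 µm sections, so such overlap has a fair chance of showing itself. Reproducibly separate labelling argues against it.

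I also wonder whether one species could be present only in blood, since lung capillaries hold infected erythrocytes that contain parasite rRNA too. The readers explicitly exclude these using size, morphology and host cell, supported by adjacent H&E. Pigment and endogenous alkaline phosphatase are similarly poor explanations, because neither should follow probe identity, and both should appear with the irrelevant probe.

An undetected third lineage sharing a probe target is conceivable, but sequencing has confirmed both named species, and nothing here points to another one recurring across several birds. Finally, unequal probe sensitivity would matter for deciding which species predominates, whereas this claim needs only convincing positives for each.

On the outcome described, I would go ahead as planned and report that both P. matutinum and P. vaughani can form meronts in the lung of a co-infected blackbird. The remaining risk of misidentification seems small, and I am quite confident that the existing controls support that conclusion.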